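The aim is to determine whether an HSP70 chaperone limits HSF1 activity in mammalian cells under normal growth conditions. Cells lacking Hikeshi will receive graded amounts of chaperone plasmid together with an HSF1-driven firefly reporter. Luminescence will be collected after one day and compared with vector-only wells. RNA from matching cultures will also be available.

Each reading results from transcription in the nucleus followed by folding and survival of luciferase in the cytoplasm. When its import carrier is missing, overexpressed chaperone has access mainly to the later stage. We therefore predict that unmodified chaperone will increase luminescence, and will not count that as evidence against repression.

The primary contrast will be chaperone with an added classical nuclear localization signal versus vector, across doses. Unmodified and export-tagged forms will serve as compartment controls, with distribution verified by imaging. Re-expressed Hikeshi will provide a separate rescue.

Signals will be reported both raw and divided by those of the same firefly variant expressed constitutively under matching conditions. A finding of repression will require decreases in light and in abundant endogenous transcripts whose HSF1 dependence is confirmed by knockdown.

Support for the predicted increase comes from only one cell type, and enzyme stabilization remains a hypothesis. We will assess it as constitutive luminescence after two hours of 25 μg/ml cycloheximide divided by untreated luminescence. A higher ratio with steady transcripts will favor stabilization, whereas rising transcripts will suggest activation.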